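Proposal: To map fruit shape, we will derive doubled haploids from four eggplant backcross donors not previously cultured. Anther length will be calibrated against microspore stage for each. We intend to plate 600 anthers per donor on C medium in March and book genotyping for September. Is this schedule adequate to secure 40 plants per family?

Review: Mistimed buds would be most readers' concern, but calibrating each donor answers that. My concern is that the timetable assumes one protocol transfers to every new material. Where requirements differ, some will fail for want of suitable conditions. An oil pretreatment that seals artificial lipid membranes, for instance, can leave polymer blends leaky.

Here a donor unsuited to C could produce only callus, costing two months and a whole mapping family. Such genotypes can give direct embryos within a month on half-strength MS with 1.5% sucrose and 2 mg/L zeatin riboside, although the cause is unknown and success isn't assured.

Schedule a pilot of both media first, with three replicates of 15 anthers per donor on each. Allow roughly 100 normal embryos for 40 acclimatised plants, and more for those that fail to double. Set anther numbers and booking dates from each donor's better medium.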